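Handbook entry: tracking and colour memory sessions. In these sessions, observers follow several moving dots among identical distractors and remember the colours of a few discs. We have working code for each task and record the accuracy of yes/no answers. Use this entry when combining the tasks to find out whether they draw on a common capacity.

1. Show the colours and tracking cues together. Tracking inserted into a memory delay can push the cost onto memory and look independent, even with calibrated tasks and tracking answered first.
2. Run tracking and retention over the same seconds, so neither task outlasts the other.
3. Show both probes together, so both tasks stay relevant until the end.
4. Only then ask one randomly chosen question, because one answer can disrupt another.
5. Compare each task with its single-task baseline on identical displays, because mutual interference means that both suffer.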